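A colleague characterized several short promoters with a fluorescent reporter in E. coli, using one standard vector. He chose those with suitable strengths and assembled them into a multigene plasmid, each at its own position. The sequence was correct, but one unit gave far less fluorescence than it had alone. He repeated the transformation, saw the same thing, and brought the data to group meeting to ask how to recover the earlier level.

Most people would first try a stronger ribosome binding site. That might raise the signal, but the unit would remain sensitive to its position. The likely cause is the new four-base scar upstream of the promoter. RNA polymerase contacts this region, and changing it can move expression more than tenfold. The next instinct, adding a spacer designed to be neutral, is unreliable because that spacer also influences polymerase.

He should restore the original junction if the layout permits. If not, he should measure the reporter behind each required junction and build a library in the worst one, with 36 random bases between scar and promoter. From about two 96-well plates of clones, he should choose those whose geometric mean fluorescence matches the original construct, testing regulated promoters both on and off with their regulator present. After retesting and sequencing, each spacer stays with its promoter.

Reordering the units will show whether the insulation holds. Support for this is limited to a few promoters on E. coli plasmids with units on one strand, so he must measure the final assembly.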